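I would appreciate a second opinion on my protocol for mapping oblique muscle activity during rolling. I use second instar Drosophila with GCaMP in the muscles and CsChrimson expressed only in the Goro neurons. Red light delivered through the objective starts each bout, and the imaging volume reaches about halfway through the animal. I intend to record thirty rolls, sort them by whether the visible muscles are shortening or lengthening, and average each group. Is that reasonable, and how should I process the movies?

Yes, go ahead as planned. Stimulating through the objective causes a sampling problem when the light activates nociceptors. Larvae roll toward that input, and the facing muscles are then usually seen contracting, leaving few views of relaxation. Your CsChrimson is only in Goro command neurons, which lie downstream, so it creates no one-sided nociceptive input. You can expect both views and have no reason to move the light or multiply your recordings in advance.

1. Film your thirty rolls at around 60 frames per second. This gives nearly a hundred frames over a typical 1.6-second rotation.
2. Log whether each roll is clockwise or counterclockwise and, independently, whether the visible muscles shorten into the bend or lengthen out of it. Report these totals before discarding any movies. The groups need not be exactly equal, so top up either one if necessary.
3. Identify the obliques, requiring both increased brightness and decreased length before calling one active. For a few clear examples, calculate ΔF/F = (F − F0)/F0 in a region that follows the muscle, using its resting fluorescence as F0. The signal should climb as the muscle approaches the bend.
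4. Mark the moment t0 when the ventral midline of a middle segment is centered, and measure the interval T until it returns. Convert each time t to (t − t0)/T.
5. Average within each group, and read activation times from the shortening group alone. A muscle lost in the crowded bend may still be active, and one with no signal should be described as undetected in that view.
6. Inspect the finished map. Matching muscles in different segments should activate almost simultaneously. Activity should travel dorsally along one flank and ventrally along the other, with the pattern mirrored when the roll reverses.

If those checks hold, your two averages will answer your question.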